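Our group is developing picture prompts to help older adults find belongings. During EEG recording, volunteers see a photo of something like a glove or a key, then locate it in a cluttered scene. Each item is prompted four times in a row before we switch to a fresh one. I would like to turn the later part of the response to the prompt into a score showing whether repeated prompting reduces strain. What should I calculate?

Best answer: Find out which wave you have first. Object photos may elicit a negative slow wave whose decline raises voltage. Scored as the customary late positive component, helpful prompts would look increasingly taxing.

Average all prompts together against averaged mastoids, then check Fz, Cz, Pz and the scalp distribution at 475–700 ms. If it is steadily negative and frontocentral, use the signed Cz mean there, with higher values meaning a smaller wave. Keep separate N2 (200–250 ms) and N400 (350–450 ms) scores. This is no validated strain measure, so check it against your older volunteers' performance.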